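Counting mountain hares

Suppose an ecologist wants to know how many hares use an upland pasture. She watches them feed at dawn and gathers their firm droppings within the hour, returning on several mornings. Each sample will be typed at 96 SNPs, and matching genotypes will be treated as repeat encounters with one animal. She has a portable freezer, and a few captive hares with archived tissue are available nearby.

A hasty count could merge different hares or omit them altogether because their genotypes contain too few loci. Freshness alone does not prevent this. Host cells coat the pellet, which makes freezing it whole and shaving it later seem sensible, yet that treatment can leave well over half a panel uncalled. The better course is to shake the cells into lysis buffer on the spot. This probably samples the entire surface while leaving most plant matter and inhibitors behind.

The evidence comes only from koalas in a humid climate, using one kit and immediate freezing. The ecologist should therefore begin with her captive hares, comparing washed and shaved pellets from the same individuals against tissue. She should also settle a shaking time and force for all collectors. If washing performs well, she proceeds as follows.

She fills tubes wide enough for a pellet to tumble with the kit's starting volume of lysis buffer, which is 800 µL of CD1 for PowerFecal Pro. In the pasture, she promptly adds one pellet, caps the tube and shakes it without breaking the pellet. Merely soaking it forfeits most of the benefit. She removes the pellet, keeps the liquid cold and freezes it at −20°C as soon as possible.

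The wash travels frozen and is extracted within a month. It goes straight into the kit's first step, with one hour at 65°C and seven minutes of vortexing at maximum speed. The final 100 µL eluate is concentrated to 50 µL.

For each sample, missingness is the number of uncalled loci divided by 96. This is a better guide than total DNA, which includes dietary and microbial DNA. She examines the mean, the worst samples and the fraction passing her threshold. Finally, she checks agreement between replicate pellets, because a miscalled genotype can turn one hare into two.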